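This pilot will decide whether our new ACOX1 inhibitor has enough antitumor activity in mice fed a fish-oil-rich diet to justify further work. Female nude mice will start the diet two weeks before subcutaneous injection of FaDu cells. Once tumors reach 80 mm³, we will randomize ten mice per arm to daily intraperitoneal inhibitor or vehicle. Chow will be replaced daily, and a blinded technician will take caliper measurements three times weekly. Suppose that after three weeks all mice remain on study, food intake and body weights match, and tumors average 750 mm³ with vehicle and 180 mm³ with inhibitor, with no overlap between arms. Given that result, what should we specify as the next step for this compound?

Starting from 80 mm³, your vehicle tumors would have gained 670 mm³ and your treated tumors 100 mm³. That is about 85% growth inhibition, though not regression. With ten mice per arm and no overlap, chance is not a credible explanation.

The usual ways such a result misleads are mostly covered. Randomizing established tumors deals with unequal engraftment, blinding limits measurement bias, and caliper error is far too small to create a fourfold difference. Nobody dropped out, so there is no survivor effect. Matching intake and weight argue against food restriction or general sickness slowing growth. Oxidized fish oil could have effects of its own, but daily replacement limits that, and both arms eat the same chow.

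There is no ordinary-diet arm, so you can't say the fish oil is necessary. However, you asked whether the compound works in mice on this diet, and your comparison answers that directly. Likewise, the result doesn't prove that ACOX1 inhibition causes the effect, and one cell line in nude mice says little about breadth or the role of T cells. Those are questions for the further work, and none undermines the decision to begin it.

The risk I would carry forward is liver injury. Blocking peroxisomal fatty acid oxidation while feeding abundant long-chain polyunsaturated fats could cause hepatic lipid accumulation that three weeks of normal body weight would not reveal.

I would specify that the compound advances to a dose-response efficacy study in the same model and diet, with the pilot dose included as a replication. Build in two checks at necropsy, tumor very-long-chain fatty acids to see whether ACOX1 inhibition tracks the response, and liver histology to see whether effective doses are tolerated. I'm very confident that this pilot result would justify that investment, and I expect the effect to repeat, although its size may be somewhat smaller the second time.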